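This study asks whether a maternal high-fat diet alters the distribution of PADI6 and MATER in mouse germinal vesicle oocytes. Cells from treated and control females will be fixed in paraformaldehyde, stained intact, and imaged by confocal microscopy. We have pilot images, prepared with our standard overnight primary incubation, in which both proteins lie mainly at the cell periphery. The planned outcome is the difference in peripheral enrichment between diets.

**Timing.** Every collection will be stained on the day of fixation. Long incubations, although intended to improve penetration, can give these lattice proteins an artificial cortical ring, as can overnight storage before staining. The pilot images will therefore not serve as a baseline.

**Preparation.** Fresh oocytes will receive 30 minutes in 4% paraformaldehyde, a wash, and 30 minutes in 0.5% Triton X-100. Three five-minute washes in PBS containing 1% BSA and 0.5% normal serum will follow. Primary and secondary antibodies will each be applied for one hour at room temperature, with washing after each, before mounting.

**Deviations.** The only permitted overnight pause is in buffer at 4 °C after the primary. Any antibody requiring prolonged incubation will be used on cells fixed in 10% neutral buffered formalin. Those cells will be analyzed separately, since the rescue is partial and weaker for MATER.

**Measurement.** From line profiles across unsaturated equatorial images, we will calculate R = mean cortical intensity / mean interior intensity, excluding the nucleus. Control values should lie near one. We will average R within each female and compare diets using those averages.

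**Handling control.** Support for the timing effect rests on few cells and antibodies, and other laboratories' findings are inconsistent. We will therefore split an initial collection from each diet between immediate staining and identical staining after a night in buffer. An increase in R with waiting will be read as an artifact.

**Interpretation.** Cortical enrichment will be reported as biological only if it also appears in paraffin sections or cryosections, which expose the cell interior to antibody. Normal tubulin, MSY2, or lipid droplet staining will not count as validation, because these markers are much less sensitive to delay.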